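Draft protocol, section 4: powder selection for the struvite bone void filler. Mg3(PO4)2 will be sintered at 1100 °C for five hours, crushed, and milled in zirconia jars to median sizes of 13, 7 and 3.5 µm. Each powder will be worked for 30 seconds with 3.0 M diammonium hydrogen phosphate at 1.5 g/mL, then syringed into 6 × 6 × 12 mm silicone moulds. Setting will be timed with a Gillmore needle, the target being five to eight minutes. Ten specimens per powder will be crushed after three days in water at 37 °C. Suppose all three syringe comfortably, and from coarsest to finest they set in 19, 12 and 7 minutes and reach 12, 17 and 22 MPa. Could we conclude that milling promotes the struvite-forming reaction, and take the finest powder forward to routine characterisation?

Your setting times and strengths both move as I'd expect if finer powder dissolves faster, so I first wonder whether the finest has gone too far. More surface speeds reaction, but eventually it also raises liquid demand, encourages agglomeration and stiffens the paste before it is moulded, leaving voids. Your 3.5 µm powder syringes comfortably, sets within the target and is the strongest, so those penalties have not taken over.

Could the needle simply be sensing a thicker paste? Fine powder can resist indentation without reacting more. But all three start out syringeable at the same loading and harden over minutes, and a fall from 19 to 7 minutes is hard to attribute to packing alone. Milling might also disorder the crystal surfaces, though that would still be milling promoting the reaction. Zirconia debris is largely inert and is an unlikely cause of the trend.

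I'm less sure what the strength says about the amount of product. More liquid would supply more reactant but leave more pores, while less would give a denser body with more unreacted powder. Each millilitre here brings 6 mmol of ammonium to about 17 mmol of magnesium, and struvite needs them one to one, so at most about 35% of the magnesium can become struvite. All three powders could approach that ceiling, with the finest being stronger because its leftover grains and flaws are smaller. That wouldn't change your choice, but it means 22 versus 12 MPa doesn't establish greater final conversion.

As for the soak, water permits further curing but can also dissolve the binder. All groups get the same three days, and the finest comes out ahead after that exposure, so I see no reason to distrust the ranking.

Yes, I'd take the 3.5 µm powder forward to routine characterisation, with good confidence. Word the conclusion as milling accelerating the setting reaction and increasing three-day strength.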